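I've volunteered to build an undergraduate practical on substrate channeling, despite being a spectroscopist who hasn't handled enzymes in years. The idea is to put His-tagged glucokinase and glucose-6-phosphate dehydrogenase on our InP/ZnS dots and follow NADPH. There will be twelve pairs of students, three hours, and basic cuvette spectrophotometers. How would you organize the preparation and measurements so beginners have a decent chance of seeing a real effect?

I'd have each pair compare identical enzyme mixtures with and without dots, using assemblies you prepare and test beforehand. Channeling shows best when the enzymes are dilute and the free pair has a long lag, so finding those conditions is your main job.

A few weeks ahead, confirm binding by an agarose gel shift. His tags need accessible ZnS, so use water-soluble dots with short ligands. Assay each enzyme with and without dots too, since binding alone can change activity. Start with 100 nM dots, two glucokinases and six dehydrogenases per dot. Add the glucokinase to the dots, wait ten minutes, then add the dehydrogenase and leave for an hour on ice. Multimeric enzymes cross-link the dots as they bind, so pathway order may give faster clusters than premixing. It doesn't always, so compare the two once. Try dilutions of 20- to 200-fold and pick one giving a free-enzyme lag of a few minutes and an absorbance rise of at least 0.1 in ten minutes.

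A reasonable assay is 1 mL of 50 mM HEPES at pH 7.5, with 5 mM magnesium chloride, 2 mM ATP, 0.5 mM NADP and 20 mM glucose. Leave out EDTA and DTT, and check that your cuvettes transmit at 340 nm.

On the day, hand out aliquots of one master mix and keep pipetting volumes above 20 µL. Allow 30 minutes for briefing and practice, 100 for measurements and the rest for analysis. Each pair runs free and assembled enzymes in duplicate, a no-glucose blank, and a control with the enzymes on separate dots, mixed at the last moment. They should zero each cuvette because the dots absorb, start with glucose, mix once, and read every 20 seconds for ten minutes without stirring. Pool the class's lag times, obtained by extrapolating the linear portion back to baseline. A shorter lag only on shared dots supports channeling.

Two enzymes may give little effect, so have a colleague rehearse it. If the difference is under about 30%, build the class around how dehydrogenase concentration controls the lag, which works reliably, and make the dots an open question.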